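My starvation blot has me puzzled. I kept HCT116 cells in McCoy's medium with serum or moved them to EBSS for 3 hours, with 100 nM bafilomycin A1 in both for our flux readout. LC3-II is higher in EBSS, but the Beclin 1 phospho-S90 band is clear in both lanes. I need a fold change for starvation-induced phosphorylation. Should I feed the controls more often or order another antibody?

Repeat the experiment with drug-free fed and starved dishes alongside the treated pair, and take your fold change from the drug-free ones. Bafilomycin at that exposure can trigger S90 phosphorylation despite ample nutrients, so your present fed lane isn't a negative control. Your medium and antibody may both be fine.

Normalize phospho-S90 to total Beclin 1. Untreated starved over untreated fed gives the starvation response, while treated fed over untreated fed gives the drug response. Measure the latter yourself, because evidence covers few lines, and don't expect the responses to sum. If they are comparable, shorten treatment until LC3-II still accumulates with little phosphorylation.

To test the suspected cause, reactive oxygen species, preincubate separate fed dishes for 1 hour in 5 mM N-acetylcysteine, then continue with and without bafilomycin. Disappearance of the induced band favors oxidation. Try an S90A mutant if specificity still worries you.

For flux, take treated minus untreated LC3-II in each medium after correcting for loading, and compare it with p62 loss without drug.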